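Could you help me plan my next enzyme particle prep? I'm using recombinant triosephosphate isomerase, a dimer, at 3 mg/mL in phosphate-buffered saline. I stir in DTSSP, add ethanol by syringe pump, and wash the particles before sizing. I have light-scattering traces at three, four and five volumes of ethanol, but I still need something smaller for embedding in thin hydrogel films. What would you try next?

Your traces reflect assembly and crosslinking happening together. Ethanol brings clusters into contact, and DTSSP probably fastens them, so diameter can climb with dose while solvent ratio matters little.

Leave DTSSP out until the particles exist. Add four volumes of ethanol, centrifuge, and sonicate the pellet into amine-free buffer. Then give it 5 mM DTSSP for an hour at 4 °C and quench with Tris.

Evidence beyond one protein is lacking, so compare size and recovery with your current prep. If the cores redissolve, put back the least early DTSSP that saves them.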